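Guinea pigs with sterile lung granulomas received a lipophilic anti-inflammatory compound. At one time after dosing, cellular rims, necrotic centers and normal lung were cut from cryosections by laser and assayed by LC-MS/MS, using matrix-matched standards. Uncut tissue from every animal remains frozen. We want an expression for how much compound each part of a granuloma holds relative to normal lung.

The usual calculation divides one regional reading by another, which silently assumes that both regions give up the same fraction of their drug.

Follow a sample with true concentration C. A fraction s survives sectioning and dissection at room temperature. Of that, a fraction e is released into the solvent. The reading is therefore L = s × e × C = f × C. Standards added at extraction experience neither the earlier handling nor the original tissue binding, so calibration can look perfect whatever f is.

Both s and e can depend on the tissue, giving:

L(rim) / L(lung) = [C(rim) / C(lung)] × [f(rim) / f(lung)].

The last term can shift the ratio severalfold and make the richer region look poorer. More animals will not remove it. We need a second measurement of C, which a conventional homogenate, H, approximately supplies.

1. Hand-dissect lung and cellular granulomas from the same animals, trim lung off the granulomas, and homogenize each. Check stability in both matrices and keep warm handling brief.
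2. Since H approximates C, L/H estimates f. For each tissue, average ln(L/H) across animals, then exponentiate the mean and its confidence limits.
3. Rearrange to obtain corrected ratio = raw ratio × f(lung) / f(rim). Resample whole animals to carry forward the uncertainty in both factors.
4. Necrotic centers have no H, so divide their readings by the granuloma factor. Declare this assumption and see whether other plausible factors alter the answer.
5. Plot L and H by tissue before and after scaling, and identify scaled values in the report. Persistent systematic disagreement argues against a constant f.

The derivation is approximate because a whole granuloma is not anatomically a rim. It also cannot separate s from e. Evidence on typical factors is thin, so measure them for each compound.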